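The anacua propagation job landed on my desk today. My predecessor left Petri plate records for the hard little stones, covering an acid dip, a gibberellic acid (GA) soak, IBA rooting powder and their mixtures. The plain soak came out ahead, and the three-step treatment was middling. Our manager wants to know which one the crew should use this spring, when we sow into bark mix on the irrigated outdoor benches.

A plate count describes seed kept constantly wet and in contact with whatever was applied to it. Our benches provide neither condition. GA might drain out of the bark before much gets through an unscarified stone, while IBA powder might encourage mold only on wet paper. So the plain soak could fail outside, and the middling treatment could win. The mechanism is conjecture and I don't know that anacua behaves this way, but I can find out.

I'll keep the plate doses and sow about 70 stones per group on the real benches, with ordinary watering. The groups will be untreated, each agent alone, acid with GA, and all three together. After calibrating the acid time for anacua, I'll scarify, neutralize, wash and dry, then soak in GA, dry again and add the powder.

After at least two months, I'll compare the proportion of stones yielding a live seedling in a binomial model. Until then, I'm telling the manager that acid and powder both remain candidates.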